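Gait analysis is meant to tell how well a mouse can move. After spinal cord compression, however, the group that swims better can walk worse, probably because pain shortens its stride. When a second trait contributes to a score, it can reverse a ranking, and a test that bypasses that trait is needed.

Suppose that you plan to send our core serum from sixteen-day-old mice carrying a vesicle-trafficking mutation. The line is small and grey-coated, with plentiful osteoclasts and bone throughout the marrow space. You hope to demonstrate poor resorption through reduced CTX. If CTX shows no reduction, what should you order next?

CTX also has a second contributor. Just as pain may make a capable mouse look weak, an enlarged osteoclast population probably makes feeble cells look busy. Values can be more than double normal despite a severe defect, so you might abandon a correct hypothesis. Adding TRAcP 5b as a denominator is no safe repair, because trafficking defects can reduce its secretion.

Our equivalent of the swim is a resorption culture, which we advise for every such line. Bring fresh spleens from about six mutants and six littermates. We seed a million cells per well in mineral-coated 24-well plates, with 25 ng/ml M-CSF and 50 ng/ml RANKL. After seven days, we divide resorbed area by osteoclast counts from parallel wells. If osteoclasts form but clearly underperform, report a defect regardless of the serum.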